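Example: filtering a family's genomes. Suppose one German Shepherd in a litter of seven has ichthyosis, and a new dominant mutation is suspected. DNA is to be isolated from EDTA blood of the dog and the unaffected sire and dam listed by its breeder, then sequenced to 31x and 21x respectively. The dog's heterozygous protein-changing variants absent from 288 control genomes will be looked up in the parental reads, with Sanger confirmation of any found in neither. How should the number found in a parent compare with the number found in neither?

I first ask where variants missing from 288 controls come from. Most are rare family variants, and I would roughly expect tens of heterozygous protein-changing ones. New mutations number only several dozen per genome, with about 1–2% in coding sequence, so they contribute roughly zero to two.

What if the listed sire isn't the father? Then up to about half the list would appear in neither parent, and Sanger sequencing would confirm those absences. That would change the answer, but misassigned parentage is uncommon in planned pedigree matings, and nothing here suggests it. It would also be obvious from widespread Mendelian inconsistencies in the genomes already being sequenced.

Could I miss an inherited allele at 21x? A heterozygous parent should give about ten supporting reads, so seeing none is very unlikely except at poorly covered sites, which Sanger sequencing of the trio would resolve.

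I therefore expect variants found in a parent to greatly outnumber those found in neither, roughly tens against zero to two. If the suspected new dominant mutation is protein-changing, the likeliest result is a single confirmed variant absent from both parents, which becomes the leading candidate.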